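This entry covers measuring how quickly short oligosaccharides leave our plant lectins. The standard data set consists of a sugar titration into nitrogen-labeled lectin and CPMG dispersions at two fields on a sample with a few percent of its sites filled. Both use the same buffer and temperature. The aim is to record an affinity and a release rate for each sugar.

A quick fit with one R2 for both states can make binding look much too weak while giving correct shifts. Exchange among bound poses raises the bound R2, which that fit mistakes for lower occupancy. Tenfold errors are possible, but the evidence is narrow and concerns peptides, so check each lectin.

1. Look for peaks that remain weak near saturation, because broadening beyond residual free-bound exchange suggests motion within the complex.
2. Obtain Kd from fast-exchanging titration peaks, because their positions report occupancy independently.
3. Fix pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd, so that relaxation cannot distort it. L is total sugar, and P counts total sites because lectins often have several.
4. Fit both fields using the Bloch-McConnell equations with a shared kex and separate free and bound R2 values, so that hidden exchange has somewhere to go.
5. Compare with the equal-R2 fit and record koff = (1 − pB)kex from both, because kex depends on the model. The constrained fit should be at least as good and put large bound R2 values at the weak peaks.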